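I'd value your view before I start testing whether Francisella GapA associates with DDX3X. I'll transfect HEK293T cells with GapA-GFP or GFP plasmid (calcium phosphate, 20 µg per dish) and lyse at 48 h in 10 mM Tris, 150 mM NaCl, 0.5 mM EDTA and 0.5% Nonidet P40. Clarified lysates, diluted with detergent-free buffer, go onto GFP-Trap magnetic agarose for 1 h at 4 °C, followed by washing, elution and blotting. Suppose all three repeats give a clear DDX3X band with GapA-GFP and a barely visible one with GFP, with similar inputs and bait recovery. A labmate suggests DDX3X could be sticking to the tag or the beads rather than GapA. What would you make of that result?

Could the tag or the beads account for that band? If so, DDX3X should come down about equally well with GFP alone, because that sample has the same tag, the same nanobody and agarose, and the same buffers and washes. The comparison could mislead if the control lysate held much less DDX3X, or if much less GFP ended up on the beads, but your inputs and bait recovery would be similar. So the barely visible band in the GFP lane already shows how much the tag and beads contribute. It is a small amount, and it can't explain a clear band with GapA-GFP in all three repeats. What differs between those lanes is GapA.

I'd show the input and eluate blots together, probed for both DDX3X and GFP, and use the word "associates", since a pull-down from lysate recovers whole complexes as well as direct partners. Your control answers your labmate's question, and I would read that result as DDX3X associating specifically with GapA in HEK293T lysates.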